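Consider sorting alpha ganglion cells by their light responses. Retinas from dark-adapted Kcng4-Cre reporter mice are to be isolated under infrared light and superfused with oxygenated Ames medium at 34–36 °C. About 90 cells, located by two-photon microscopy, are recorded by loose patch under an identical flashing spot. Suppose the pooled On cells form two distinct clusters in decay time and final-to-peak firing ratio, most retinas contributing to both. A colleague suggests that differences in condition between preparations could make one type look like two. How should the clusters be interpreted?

My colleague's mechanism is reasonable in principle. Adaptation state, temperature and tissue health all affect how long a ganglion cell keeps firing, so a tired or partly bleached retina could make sustained cells look transient. To create two clusters, though, those differences would have to push whole preparations into one mode or the other, and cluster membership would then follow the retina. Here most retinas contribute to both clusters. Cells sharing an animal, a dissection and a bath still respond in two ways, which removes most of the force of that explanation.

I next consider variation within a retina. The two-photon laser can stimulate and adapt photoreceptors, and tissue can run down during a session. Either would have to act almost like a switch, repeatedly across preparations, to produce distinct groups. With infrared dissection, controlled superfusion and a common stimulus, I would expect these effects mainly to broaden the clusters. Similarly, a fixed spot engages the surround differently as receptive field size changes across the retina, but that should give a gradient of kinetics rather than a gap. Recording order and position would be easy to check in the existing data, though nothing described points to either.

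I also note that decay time and final-to-peak ratio both measure how sustained a response is, so their agreement is not two independent lines of evidence. The weight comes from the separation itself and its recurrence within retinas.

I would interpret the clusters as two functional types of On alpha cell in the Kcng4-labelled population, one sustained and one transient. Differences between preparations are an unlikely explanation. Showing the cells grouped by retina would answer my colleague directly, while dendritic stratification, molecular markers or separate mosaics would extend the physiological classification to anatomical identity.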